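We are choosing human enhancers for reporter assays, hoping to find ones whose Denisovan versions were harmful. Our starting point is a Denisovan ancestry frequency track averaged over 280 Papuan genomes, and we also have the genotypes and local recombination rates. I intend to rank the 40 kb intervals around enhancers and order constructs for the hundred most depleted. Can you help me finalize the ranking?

Before ordering anything, test whether different callers reproduce your track at 40 kb. For old, low-frequency introgression, expect little concordance at tens to hundreds of kilobases, even when patterns above several megabases match well. An empty interval may simply hold tracts too short to detect in any carrier.

Generate tracks from three callers, using posterior means as well as thresholded calls. Grid them evenly and take maximal overlap Haar wavelet coefficients along each chromosome. For every scale, calculate correlations between tracks, with length weighting and a chromosome jackknife. Plain window correlations would let broad agreement pass for local accuracy.

Repeat against recombination. Purging should make that relationship positive. If it goes negative at fine scales under certain callers or thresholds, suspect easier detection of long tracts in low-recombination DNA. That explanation is unproven, but it would mean your shortlist favors enhancers merely for lying where recombination is high.

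If agreement begins only at megabases, shortlist broad regions depleted in every track, check gene density, and choose enhancers within them using independent functional evidence.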